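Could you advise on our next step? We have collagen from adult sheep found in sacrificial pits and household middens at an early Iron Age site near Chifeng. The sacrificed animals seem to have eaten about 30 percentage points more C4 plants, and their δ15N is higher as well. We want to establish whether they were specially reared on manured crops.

Subtract the wild forage contribution from your nitrogen difference first. It equals the extra C4 share times the natural δ15N excess of C4 over C3 herbs. That excess can average about 2.3‰ in dry northern Chinese grassland, so weedier grazing alone could supply 0.30 × 2.3, or about 0.7‰.

Next, vary the excess over 1–5‰ for species composition, and carry your sampling and diet errors through. Propose manuring only if something clearly remains.

Finally, because reports are inconsistent, try zero and below, and verify the figure with local wild herbivore bones.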